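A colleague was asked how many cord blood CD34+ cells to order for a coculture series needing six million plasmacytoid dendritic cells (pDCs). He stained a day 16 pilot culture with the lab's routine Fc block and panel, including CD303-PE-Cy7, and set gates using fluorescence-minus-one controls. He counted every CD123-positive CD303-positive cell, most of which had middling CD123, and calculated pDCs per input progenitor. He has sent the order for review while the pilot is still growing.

An order based on this count could leave him severalfold short of pDCs. CD123-intermediate cells in such cultures can look CD303-positive while expressing almost none, probably because CD64 holds the antibody. If that applies here, his yield is overstated by roughly (high + intermediate)/high. Were two thirds of his events falsely positive, the order would supply only two million pDCs.

Neither of his safeguards settles the matter. This binding can withstand a routine Fc block, and a control without CD303 antibody says nothing about where that antibody sticks. Merely changing conjugates is not a dependable cure either.

Before ordering, he should restain the pilot under combined blocking.

1. He should prepare tubes with no block, the routine block, purified human IgG, TruStain FcX, and IgG plus FcX. Because cells can also bind PE-Cy7 itself, he needs another with IgG plus monocyte blocker.
2. Each blocker should start at 2.5 µL in 50 µL total, with the IgG titrated. The panel goes in after 15 minutes at room temperature, with no intervening wash.
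3. Within live, lineage-negative, CD11c-negative events, he should examine CD303 brightness and positivity at each CD123 level. The best condition strips signal from intermediate cells and leaves the high cells stained.
4. Intermediate cells that lose their signal should be recorded as CD303-negative. Surviving signal needs confirmation by CLEC4C mRNA in sorted fractions. If restaining falls through, it remains unverified and possibly nonspecific.
5. Yield per progenitor is the viable harvest multiplied by the fraction of live cells that are CD123-high and still CD303-positive, divided by the progenitors seeded. Six million divided by that yield is the minimum order, before sorting losses.

He should not budget the intermediate fraction as future pDCs, since only a minority may become CD123-high. This advice rests on few donors and a single protocol, with only indirect evidence for CD64, so his own restained pilot should determine the purchase.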